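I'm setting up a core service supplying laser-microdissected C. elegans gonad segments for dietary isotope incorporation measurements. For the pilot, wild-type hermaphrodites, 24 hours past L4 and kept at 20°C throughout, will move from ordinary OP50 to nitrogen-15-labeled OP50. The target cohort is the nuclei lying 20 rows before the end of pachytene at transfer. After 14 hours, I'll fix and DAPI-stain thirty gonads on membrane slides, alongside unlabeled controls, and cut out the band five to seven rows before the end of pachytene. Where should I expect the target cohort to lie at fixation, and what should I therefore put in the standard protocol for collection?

The usual rule of thumb for young adult hermaphrodites at 20°C is that germ nuclei advance about one row per hour. Fourteen hours would then carry the cohort from 20 rows to about six rows before the end of pachytene, in the middle of the proposed band.

For that band to capture the cohort, however, the displacement must be 13 to 15 rows, which requires an average speed of 0.93 to 1.07 rows per hour relative to the pachytene boundary. The remembered rate is only a rough average and has nothing like that precision. Movement depends on age, feeding and ovulation, and the boundary itself can shift. Moreover, rows hold fewer nuclei toward the loop, which tends to increase speed in rows per hour, while apoptosis removes nuclei and works against that increase. These effects need not cancel. At an illustrative 0.7 rows per hour, the cohort would lie ten rows before the boundary. At 1.5, its survivors would already have left pachytene, and the cut would contain younger nuclei.

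Thirty gonads would average out individual variation but leave any shared error in speed intact. Nor would the isotope signal reveal a miss. These nuclei finished DNA replication before transfer, and newly labeled protein and RNA spread through the syncytium, so the wrong band would also be enriched over unlabeled controls. The service could therefore return reproducible measurements from the wrong cohort.

Six rows before the end of pachytene is thus a provisional expectation, and the risk of missing is too high to standardize on rows five to seven yet. The collection band should come from a one-time calibration, in which nuclei at row 20 are marked in a strain with a photoconvertible germline histone and located 14 hours later under the pilot's age, diet and temperature conditions. The protocol should then specify the measured position and spread of the surviving cohort.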